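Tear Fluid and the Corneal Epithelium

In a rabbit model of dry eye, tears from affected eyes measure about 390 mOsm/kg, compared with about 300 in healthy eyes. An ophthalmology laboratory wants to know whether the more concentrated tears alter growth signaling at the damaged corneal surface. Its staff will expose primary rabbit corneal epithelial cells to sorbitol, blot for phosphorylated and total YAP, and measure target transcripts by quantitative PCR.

Let the tears set the treatment. The difference in mOsm/kg roughly equals the sorbitol required in mM, so 390 minus 300 calls for about 90 mM. Add 198 µL of 1 M sorbitol made in medium to 2 mL, add the same volume of medium to controls, and harvest protein at 20 minutes.

A routine stress dose of 0.2 to 0.5 M cannot serve as an amplified version of this exposure. Such doses activate LATS and increase inhibitory YAP phosphorylation. Near 0.1 M, which also matches mouse colon regenerating after colitis, phosphorylation drops and targets such as CTGF and CYR61 rise. This mild response depends on OXSR1, which restrains the Hippo kinases through RhoB and F-actin.

Treat that direction as a prediction for the cornea. Support comes from transformed human lines, results elsewhere are mixed, and the crossover is unmapped. Test 0, 0.05, 0.1, 0.2 and 0.4 M alongside the matched dose at one density, and examine longer exposures separately. If phosphorylation drops, check that removing OXSR1 abolishes the drop while depleting NLK spares it.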